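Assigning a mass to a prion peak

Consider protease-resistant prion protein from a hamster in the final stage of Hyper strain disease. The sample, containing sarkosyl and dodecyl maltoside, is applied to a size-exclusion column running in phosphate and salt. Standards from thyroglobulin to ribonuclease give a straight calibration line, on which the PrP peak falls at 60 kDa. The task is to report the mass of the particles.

A calibration line assumes that nothing binds the resin. Here, large particles probably do bind, and are then released by trailing detergent micelles of about 70 kDa. A scattering detector may repeat the error because micelles are so abundant.

Mass must therefore be established away from the column. Centrifuge the starting sample and the peak through velocity gradients beside monomer and size markers, with detergent in at least one gradient. Adjust sample density to that of the uppermost layer. If most PrP outruns thyroglobulin, report "mostly multimers above 665 kDa", naming the source, stage and markers. Without such evidence, this sample warrants only "size undetermined, probably large multimers".

That expectation is specific to protease-resistant material from late-disease brain, for which laboratories give hundreds of kilodaltons to a few megadaltons. Early-infection and in vitro amplified preparations may consist largely of small oligomers.

Because findings on this artifact are mixed, verify it by repeating the run with the solubilizing detergents in the mobile phase. The calibration remains usable if the peak stays put and sedimentation agrees.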